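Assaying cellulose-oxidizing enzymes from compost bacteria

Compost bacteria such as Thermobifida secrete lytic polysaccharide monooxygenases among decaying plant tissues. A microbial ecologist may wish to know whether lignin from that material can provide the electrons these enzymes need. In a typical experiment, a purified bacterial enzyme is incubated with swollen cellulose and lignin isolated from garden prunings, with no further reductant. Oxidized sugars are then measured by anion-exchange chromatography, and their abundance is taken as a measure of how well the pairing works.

Such reactions should be started with fresh lignin, cellulose and enzyme added together. Conditioning the solids in warm buffer for a day may seem realistic, and likely to release the phenolics that apparently mediate electron transfer. It can instead diminish product formation, even when the mixture stays whole. Lignin that has been soaked and washed is poorer still. Either treatment could make a functional pairing appear ineffective.

Store the lignin dry until the enzyme is at hand. Combine it at 10 mg/mL with 2% w/v cellulose and 25 mg enzyme per gram of cellulose, allowing the same minimal delay in each vessel. Shake liquid and solids for 24 hours at a pH and temperature suited to the bacterial enzyme. Interpret the peaks against controls lacking enzyme or donor and a 1 mM ascorbate reference.

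This default derives from limited fungal work, and results across laboratories are inconsistent. Test it by giving conditioned and fresh replicates identical reaction times. Conditioning is acceptable only if the conditioned-to-fresh ratio of blank-corrected oxidized peak areas approaches or exceeds one.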